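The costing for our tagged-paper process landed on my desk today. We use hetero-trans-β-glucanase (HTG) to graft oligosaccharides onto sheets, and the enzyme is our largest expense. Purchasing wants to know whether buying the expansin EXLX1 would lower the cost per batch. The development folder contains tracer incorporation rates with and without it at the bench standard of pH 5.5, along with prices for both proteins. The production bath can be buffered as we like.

My whole estimate hangs on the enhancement factor, and the folder supplies it at only one pH. Worse, 5.5 is HTG's optimum, where EXLX1 may add almost nothing despite helping in more acidic or more neutral baths. Entering that figure could rule out the purchase unfairly.

I will request fresh rates at measured pH values of 4.5, 5.5, 6.0 and 6.8, on our own sheets, with expansin and with matched buffer. Each needs at least three replicates, an inactivated-enzyme correction and a linear time course.

For each pH I will work out both the fold stimulation and the added product per hour. Then I will cost all eight conditions at a fixed incubation time, using cost per unit grafted = (HTG cost + expansin cost)/(rate × time). The figure to beat is HTG alone at 5.5. Stimulation may well peak at 4.5, but HTG is slower there, so the biggest ratio need not mean the cheapest batch.

There is too little evidence to borrow a standard multiplier, and I will budget for repeating the series whenever either protein preparation changes.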